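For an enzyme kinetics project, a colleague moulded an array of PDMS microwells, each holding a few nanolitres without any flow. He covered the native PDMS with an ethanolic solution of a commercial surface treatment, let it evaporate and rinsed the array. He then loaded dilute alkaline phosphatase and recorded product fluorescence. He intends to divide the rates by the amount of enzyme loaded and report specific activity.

Enzyme lost to these walls could lower his apparent activity. As in channels, MPC polymer laid down from ethanol may barely reduce adsorption on PDMS. He should briefly wet a fresh array with 0.5 wt% Lipidure-CM5206 in ethanol/chloroform (1:9 by volume), using glassware in a hood, then drain it, dry it to stable mass and dimensions, and rinse. Temporary swelling probably embeds the chains, and the effect endures ethanol washes and heat sterilisation. Little is established for enzymes, so he should compare labelled-enzyme binding in treated and bare wells before reporting.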